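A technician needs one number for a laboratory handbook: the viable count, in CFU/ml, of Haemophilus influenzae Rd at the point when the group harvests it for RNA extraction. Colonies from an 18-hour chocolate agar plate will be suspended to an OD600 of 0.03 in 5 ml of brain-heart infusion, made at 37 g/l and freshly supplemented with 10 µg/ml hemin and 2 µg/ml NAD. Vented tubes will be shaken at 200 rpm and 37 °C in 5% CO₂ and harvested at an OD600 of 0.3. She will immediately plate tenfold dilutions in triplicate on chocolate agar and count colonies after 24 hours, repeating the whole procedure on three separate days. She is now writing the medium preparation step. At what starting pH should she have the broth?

Brain-heart infusion made at 37 g/l normally comes out at about pH 7.4, which suits H. influenzae, so we need to see whether anything here calls for moving it.

The first candidate is the gas. We measure pH in air, but the culture grows in 5% CO₂, which dissolves and acidifies the broth somewhat. Should we start higher to compensate? The broth is buffered by phosphate and peptides, so we expect a modest fall toward neutrality, where this organism grows well. Acid from glucose metabolism could matter in a dense culture, but going from an OD600 of 0.03 to 0.3 takes only a little over three doublings, with shaking, and ends well before stationary phase. We might also wonder about the supplements, since hemin stocks are often alkaline and NAD deteriorates in alkali. At typical stock strengths, however, we add very little to a buffered broth, and both go in fresh.

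Then we should consider whether the counted culture could differ from the RNA cultures it is meant to represent. Cell size and viability affect how many colonies we get per unit of optical density, and both can vary with the medium. A specially adjusted pH would therefore risk creating a mismatch with the group's ordinary broth. Dead cells from the 18-hour plate could add turbidity, but the whole inoculum amounts to only a tenth of the harvest density, and changing the pH would not remove them. Immediate plating leaves little time for losses as the tubes lose CO₂, and the three separate days will capture ordinary variation between preparations.

None of this gives us a reason to depart from the standard medium, so we can confidently have her write pH 7.4 ± 0.2 at 25 °C, which the broth should reach without adjustment.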